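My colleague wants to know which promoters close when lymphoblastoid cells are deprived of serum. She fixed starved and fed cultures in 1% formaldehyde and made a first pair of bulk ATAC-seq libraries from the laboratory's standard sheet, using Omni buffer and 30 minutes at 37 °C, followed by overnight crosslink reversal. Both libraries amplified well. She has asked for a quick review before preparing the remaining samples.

The incubation temperature needs revisiting, since good amplification says little about promoter signal. The sheet's 37 °C is the better choice for unfixed nuclei, but after formaldehyde it delivers only about two thirds of the transcription start site enrichment available at 55 °C. She should repeat the pair at 55 °C for 30 minutes and compare enrichment, as the effect is not widely confirmed. If it improves, she should use that setting throughout. She will get more mitochondrial reads and slightly fewer enhancer reads, which is a fair exchange for a promoter study.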